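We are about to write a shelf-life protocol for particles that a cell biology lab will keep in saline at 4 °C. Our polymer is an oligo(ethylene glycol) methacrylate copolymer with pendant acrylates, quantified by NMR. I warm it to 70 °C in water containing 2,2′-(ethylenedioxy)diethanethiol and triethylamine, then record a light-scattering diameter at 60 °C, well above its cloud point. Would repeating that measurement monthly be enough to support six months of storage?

No, because loose chains can dissolve in the refrigerator and aggregate afresh in the warm instrument. Your all-water route risks exactly that, possibly because the crosslinker and catalyst remain outside the collapsed polymer. Cool a sample today and see whether its scattering falls to background.

Unless it clearly survives, make the storage batch from a single tetrahydrofuran (THF) solution. Combine polymer at 0.5 mg/mL with enough dithiol for one thiol per acrylate, then a catalytic amount of triethylamine. Immediately feed it dropwise, with strong stirring, into water at 70 °C, using 30 mL per 10 mL of THF. Allow two hours at temperature in an open flask in the hood. Keep saline out until crosslinking is finished, since salt during formation can enlarge particles severalfold.

This recipe has not been established across polymers, so confirm cold swelling and shrinkage on reheating. Then dialyze away residual solvent and reagents, transfer to saline and start the clock. At baseline and each month, record both diameter and intensity cold, hot and cold again.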